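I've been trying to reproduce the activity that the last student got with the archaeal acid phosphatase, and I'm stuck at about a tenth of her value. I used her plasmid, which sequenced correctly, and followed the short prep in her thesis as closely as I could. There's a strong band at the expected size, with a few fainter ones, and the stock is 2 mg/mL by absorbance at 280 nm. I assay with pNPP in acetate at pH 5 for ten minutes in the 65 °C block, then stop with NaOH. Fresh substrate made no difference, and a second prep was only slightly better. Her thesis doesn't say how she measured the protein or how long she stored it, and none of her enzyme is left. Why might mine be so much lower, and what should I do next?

My best bet is that you have less enzyme than the A280 suggests. Short preps, especially heat-treated lysates, retain nucleic acids that inflate the reading severalfold without showing on a Coomassie gel. I'd check in this order:

1. Measure A260/A280. Clean protein gives about 0.6, while above 1 means substantial nucleic acid. Remeasure by Bradford and against BSA standards on a gel, then recalculate specific activity.
2. Look for inhibition or a missing metal. Phosphate from the prep inhibits these enzymes, and EDTA can strip metals. Desalt an aliquot into phosphate-free buffer, then assay with and without Mg, Mn, Zn or Co at 0.1 to 1 mM. Include matched blanks, since metals can precipitate in NaOH.
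3. Check that you are measuring an initial rate. Prewarm the mix, measure the temperature inside a tube, and try tenfold and hundredfold enzyme dilutions at 2, 5 and 10 minutes. Higher specific activity on dilution suggests substrate depletion or inhibition.
4. Compare calculations, including units, path length and the NaOH dilution. Alkaline p-nitrophenol has an extinction coefficient near 18,000 per molar per centimetre at 405 nm.
5. If the prep uses heat, check solubility at pH 5. Heat-enriched enzyme can sometimes precipitate in acid despite a good-looking stock. Incubate an aliquot under assay conditions, spin without adding NaOH, and compare supernatant and pellet on a gel. If it is in the pellet, try an unheated prep, by affinity if tagged, and keep it neutral until the assay.

If the gap survives, purify further and ask her for her raw readings. Should two clean preps agree, trust your own value, since hers may rest on a different protein estimate.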